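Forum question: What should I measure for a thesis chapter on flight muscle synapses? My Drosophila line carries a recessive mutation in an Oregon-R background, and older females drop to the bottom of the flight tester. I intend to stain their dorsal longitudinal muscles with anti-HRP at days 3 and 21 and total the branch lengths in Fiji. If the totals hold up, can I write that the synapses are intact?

Best answer: Your only stain labels neuronal membrane, so it shows boutons (terminal swellings) whether or not they carry synaptic proteins. In females of several flight-impaired mutants, these nerves hold or gain length with age while the share of marker-positive boutons drops. Oregon-R also gains length by itself. Steady totals would not justify your sentence.

Keep at least four mutant and four Oregon-R females per age at 29°C, and test their flight. Add anti-Synapsin (3C11, 1:25) to the anti-HRP for 48 hours at 4°C. Image anterior fiber D with identical settings. With genotypes hidden, trace the nerves and pick boutons using anti-HRP alone, so that unlabeled ones get counted. Calculate 100 × Synapsin-positive boutons / all boutons per fly, first trying a cutoff set on young controls.

Compare the change with age between genotypes. If Synapsin falls further in the mutant while length holds, lead with markers and add postsynaptic dPak (antibody at 1:2,000). If both measures fall beyond Oregon-R, length is usable.

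Follow-up: Is Synapsin guaranteed to show something in my line?

Reply: No. It is consistent in those mutants, but some other lines shorten, and how their markers behave is unsettled. Run both measurements, and if neither moves while flight fails, go on to dPak, muscle and physiology.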